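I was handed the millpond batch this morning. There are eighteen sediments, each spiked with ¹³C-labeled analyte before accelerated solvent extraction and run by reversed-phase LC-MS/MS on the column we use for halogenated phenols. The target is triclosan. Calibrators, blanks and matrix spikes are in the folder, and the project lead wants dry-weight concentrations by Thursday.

Most people would integrate the peak matching the standard and divide by its label's area. Is there any reason not to? With 6'-OH-BDE 100 there would be, because this extraction promotes conversion of both native and label into an earlier-eluting product, whose area must be added in each channel. But my target is triclosan, and that behavior doesn't carry over just because the extraction is shared. I'll use the single matching peak in each channel, apply the calibration, scale by label added over dry mass, and review blanks and spikes as always.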